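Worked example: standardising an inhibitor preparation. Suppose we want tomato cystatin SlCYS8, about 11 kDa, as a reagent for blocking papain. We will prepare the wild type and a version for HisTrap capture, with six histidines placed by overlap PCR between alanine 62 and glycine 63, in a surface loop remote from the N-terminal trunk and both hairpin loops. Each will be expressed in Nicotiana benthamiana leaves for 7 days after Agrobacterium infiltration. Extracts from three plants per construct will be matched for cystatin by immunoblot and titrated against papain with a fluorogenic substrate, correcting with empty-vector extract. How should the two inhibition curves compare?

Your cystatin has to fold in the leaf, survive seven days and extraction, be counted on the blot, and then bind papain. The insertion could interfere at the first step, since six extra residues inside a small protein can destabilise it. However, papain is bound by the N-terminal trunk and two hairpin loops, and you have chosen a remote surface loop, where a short, polar insertion is usually accommodated. If it merely lowers accumulation or recovery, matching for cystatin removes the difference. To shift the curve, a substantial share would have to remain soluble and full length yet inactive, which is unlikely because misfolded protein tends to be degraded or pelleted.

The blot could also miscount the tagged form if the insertion disrupts an epitope. That would matter for an antibody directed at this loop, but should be minor with a polyclonal against the whole protein. Match on the intact band within the linear range.

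In the assay, leaf proteases could bind some cystatin or cleave the substrate, and endogenous inhibitors could block some papain. Your empty-vector correction covers most of that background, and a strongly expressed cystatin should greatly exceed the proteases available to sequester it.

You should expect the two curves to be nearly superimposable, with similar half-inhibitory amounts and the same near-complete inhibition at excess cystatin. If papain is well above the inhibition constant, both will fall almost linearly towards a one-to-one endpoint, showing equal active inhibitor content without resolving small differences in affinity.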